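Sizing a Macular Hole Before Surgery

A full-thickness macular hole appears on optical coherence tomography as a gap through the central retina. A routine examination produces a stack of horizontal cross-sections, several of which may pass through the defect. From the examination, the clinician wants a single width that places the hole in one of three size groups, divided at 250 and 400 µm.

The required width, the minimum linear diameter, is the hole's waist in its widest meridian. Many holes are oval, and only about a quarter are widest near the horizontal. A standard raster consequently underestimates by roughly 50 µm, or a little over a tenth. Closer line spacing probably reduces the error by finding the center, but still misses an oblique axis.

Acquire about 24 radial sections, centered manually, and reject decentered sets. In the 1:1 µm display, select the section where the hole is widest. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. This value needs no adjustment.

When only a standard raster exists, add 45 to 50 µm for a rough radial equivalent, unless the hole is known to be round. Readings within about 40 µm below a cutoff more likely belong above it. Individual errors vary widely, so report the raw value, scan mode and probable group together.

The offset has limited support and should be checked locally in eyes scanned both ways. Radial sizing has not been shown to predict surgical outcomes better.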